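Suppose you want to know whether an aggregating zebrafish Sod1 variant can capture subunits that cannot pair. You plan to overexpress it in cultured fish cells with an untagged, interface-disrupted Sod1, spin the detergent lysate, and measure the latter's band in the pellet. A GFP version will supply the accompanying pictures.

A pellet collects whatever is insoluble, so captured protein and independently insoluble protein give the same band. The second contribution can be large: overexpressed, untagged human SOD1 F50E/G51E pellets about like disease mutant A4V by 48 hours, while its fusions look soluble. Whether lost pairing or detergent sensitivity is responsible, neither band nor picture establishes capture.

It follows that you need pellet-to-supernatant ratios for your exact construct alone, wild type and an aggregating standard. If the fish monomer proves to pellet well above wild type, require independent evidence of association.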